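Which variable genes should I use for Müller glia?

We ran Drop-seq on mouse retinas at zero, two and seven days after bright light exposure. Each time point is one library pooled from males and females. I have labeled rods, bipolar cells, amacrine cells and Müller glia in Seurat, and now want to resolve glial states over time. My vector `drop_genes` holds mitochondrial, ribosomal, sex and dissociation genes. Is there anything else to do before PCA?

Yes. Add Cmss1 and Cdk8, plus Gm42418 and Malat1, after confirming that your reference uses those symbols. The first two are easy to miss because they look like respectable protein-coding markers. They can be high in every cell type from one library, even with little ambient RNA. Since each of your days is one library, that could pass for a transient glial state.

Next, and most usefully, search for other genes behaving that way. Go back to the full retina object and compare each pair of libraries within each of your four cell types. For each pair, collect genes with the same direction of change in all four. An absolute log2 fold change above 1 is a sensible first cutoff.

Read through the hits. A few unrelated genes rising equally in rods and glia are probably technical, so put those in `suspects`. Leave in anything resembling a coordinated response, such as interferon signaling. Then run:

```r
omit <- c(drop_genes, suspects, "Cmss1", "Cdk8", "Gm42418", "Malat1")
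glia <- FindVariableFeatures(glia, nfeatures = 3000)
VariableFeatures(glia) <- head(setdiff(VariableFeatures(glia), omit), 2000)
glia <- RunPCA(ScaleData(glia))
```

This deletes no counts. Cluster this version and one without the exclusions, then inspect the loadings, markers and mix of libraries per cluster. Believable states should appear in both with sensible markers. Be equally wary if the suspects top your differential expression tables.

Because your pools mix sexes, also assign cells by Xist and Y-linked counts. A cluster from one day and one sex, with stress genes like Cdkn1a and Fkbp5 recurring in another cell type, could reflect a single mouse or its handling. Consider dropping those cells, and say so if you do.

The case for the named genes rests on observation, and your comparison may show that they are stable. Omitting them costs little unless you study them. Light damage can also affect the whole retina, so you need replicate libraries to firmly distinguish time from batch.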